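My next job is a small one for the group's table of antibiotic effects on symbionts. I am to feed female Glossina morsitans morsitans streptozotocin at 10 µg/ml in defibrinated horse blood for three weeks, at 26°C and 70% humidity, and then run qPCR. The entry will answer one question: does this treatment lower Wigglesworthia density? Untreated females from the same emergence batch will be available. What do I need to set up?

That concentration catches my eye, because 2.5–20 µg/ml atrophies tsetse ovaries and stops larval deposition after the first cycle, with Wigglesworthia density still normal. If I were choosing a dose for a Sodalis-free breeding line, a reassuring qPCR result could cost me the line. For that job I would feed 0.5 µg/ml in every meal and count larvae through at least two cycles.

But this table asks only about density, and qPCR measures that whatever state the ovaries are in. I am not using it as a stand-in for fertility, so the ordinary comparison will do.

1. I'll assign newly emerged females at random to treated and untreated cages, with several cages in each group.
2. I'll feed both groups on the same days from the same blood batch, adding 10 µg/ml to the treated meals.
3. At three weeks, I'll collect both groups at the same interval after feeding, so that age and meal timing match.
4. I'll extract DNA from each fly in the same way, using the same body parts throughout.
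5. I'll quantify a single-copy Wigglesworthia gene and a single-copy host gene, with standard curves and no-template controls, and put samples from both groups on each plate.
6. For every fly, I'll divide Wigglesworthia genome copies by host genome copies, which allows for differences in DNA recovery.
7. I'll compare the ratios between groups, treating cages as the replicates, and report the fold difference with its confidence interval.

I expect density to stay normal, and I'll word the entry as a statement about genome copies per host genome. Larval counts would add work without changing that answer. I'm keeping the requested 10 µg/ml and going ahead with qPCR against the untreated controls.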